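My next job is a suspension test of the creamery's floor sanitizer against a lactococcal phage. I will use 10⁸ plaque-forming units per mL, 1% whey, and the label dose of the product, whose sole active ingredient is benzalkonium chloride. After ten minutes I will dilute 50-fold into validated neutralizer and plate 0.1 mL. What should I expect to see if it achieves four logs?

I will be translating fewer countable objects into fewer survivors. That translation fails when a treatment herds survivors into groups, each scored once. Polymeric biguanide sanitizers can do this to intact phages, overstating kill even with sound neutralization, which is why their titers need comparing across times and dilutions.

The trouble requires an agent that causes such clumping, however. Mine is benzalkonium chloride, a quaternary ammonium compound that gives consistent inactivation curves with lactococcal phages, and the ordinary calculation is adequate for it.

Four logs would leave 10⁴ per mL. Neutralization brings that to 200 per mL, so I should expect about 20 plaques on the plate, or fewer if the product does better. I will run the usual three trials and report log₁₀ of the water control's titer divided by the treated titer.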